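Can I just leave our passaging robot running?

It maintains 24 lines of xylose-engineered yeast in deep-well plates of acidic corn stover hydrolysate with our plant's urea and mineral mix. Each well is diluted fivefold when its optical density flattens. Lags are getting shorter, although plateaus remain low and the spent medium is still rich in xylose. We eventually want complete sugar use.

Change the medium first. Xylose is consumed last, so wells that stall early are probably being selected for tolerance alone. Give most lines, say sixteen, 10 g/L yeast extract so they can grow through the xylose phase. Program restarts at a cuvette-equivalent OD600 of 0.1 or less, and confirm xylose depletion before transfers. Afterwards, screen clones from every line in concentrated hydrolysate with urea and minerals, ranking residual xylose and biomass above lag. Only some may perform without extract. The evidence is thin, so compare both groups' sugars and check aeration too.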